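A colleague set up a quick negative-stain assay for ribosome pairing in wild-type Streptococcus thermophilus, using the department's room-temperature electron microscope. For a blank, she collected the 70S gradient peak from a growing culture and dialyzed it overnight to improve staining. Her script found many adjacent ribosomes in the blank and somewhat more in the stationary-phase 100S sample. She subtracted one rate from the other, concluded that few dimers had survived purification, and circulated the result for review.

The blank is dialyzed wild-type 70S from an organism with long-form hibernation promoting factor (HPF). Because this protein is a dimer, a single ribosome can carry it through the gradient and probably bind a vacant ribosome later. That would happen in the tube, whichever microscope follows. Her subtraction may therefore have removed real dimers, and the small difference does not show that the 100S sample fell apart.

She should make a new blank from cells lacking HPF or its C-terminal dimerization domain, and stain it at matched particle density. Both wild-type fractions then become test samples. For each, she should count pairs (D) and singles (M) by eye and report 2D/(2D+M) as the paired fraction on the grid. Class averages will help distinguish true dimers, which meet consistently through their 30S subunits, from randomly oriented neighbors.

Support for this explanation comes from a different species, so she should test it directly. Finding HPF in her dialyzed 70S material and a fresh 100S peak on resedimentation would disqualify the original blank.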